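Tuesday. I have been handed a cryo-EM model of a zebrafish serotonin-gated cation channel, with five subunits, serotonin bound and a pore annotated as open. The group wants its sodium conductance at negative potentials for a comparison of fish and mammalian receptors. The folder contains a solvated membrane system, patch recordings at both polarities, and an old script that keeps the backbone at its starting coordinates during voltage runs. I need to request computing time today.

What does that script assume? It treats the whole structure as conducting because the pore is open. But incoming sodium may depend on the windows between extracellular subunits. If I freeze those while they are cramped, I could underestimate inward current severalfold and mistake that for a species difference.

So I need about 4 µs up front, for four replicates without voltage or backbone restraints, after a gradual release. Weak distance restraints of 0.25 kcal/mol/Å² will keep serotonin in place. Tens of nanoseconds would miss the slow loosening.

I will wait for domain RMSDs, hydration, and pore and entrance radii to settle, then commit to two or more frames with wet pores and ordinary windows before measuring anything else. Collapsed frames are out. The script can use those references at 5 kcal/mol/Å², with the original as a control.

Three structures, five voltages (0, ±100, ±250 mV) and three 150 ns repeats add nearly 7 µs. I cannot assume this lightly tested fix works here, so I will check each polarity's slope against the patches.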